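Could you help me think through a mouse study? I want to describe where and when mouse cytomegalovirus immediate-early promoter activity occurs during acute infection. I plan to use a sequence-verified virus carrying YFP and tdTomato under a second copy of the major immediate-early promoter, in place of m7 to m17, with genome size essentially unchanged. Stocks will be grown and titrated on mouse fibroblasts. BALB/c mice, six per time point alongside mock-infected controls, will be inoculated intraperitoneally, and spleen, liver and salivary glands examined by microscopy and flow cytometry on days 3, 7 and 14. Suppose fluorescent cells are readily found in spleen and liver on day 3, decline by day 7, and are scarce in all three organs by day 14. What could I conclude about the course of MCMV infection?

For a fluorescent cell to be counted, virus must leave the peritoneum, survive innate defences, reach the organ and express the reporter. Sequencing and fibroblast titration establish identity and infectivity in culture, but neither tests survival or spread in a mouse. The m7 to m17 deletion removes much of the m02 glycoprotein family, which is dispensable in fibroblasts but includes immune modulators, such as the m12 decoy for an inhibitory natural killer cell receptor. Preserving genome size does not preserve those functions.

Attenuation could leave initial spleen and liver infection evident while greatly reducing onward spread. The salivary glands suggest an effect of that size. Wild-type MCMV in BALB/c mice recedes from spleen and liver but reaches high salivary gland titres around days 14 to 21, so scarcity there on day 14 is unexpected.

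Signal could also be lost after arrival. The added promoter could fall silent in infected cells, and fragile acinar cells could be left behind during dissociation. Dissociation cannot explain scarcity in tissue sections, but silencing remains possible without a measurement of virus.

The observations therefore describe only this deletion mutant's reporter expression, and do not show that normal MCMV infection or immediate-early activity subsides by day 14. Most likely, an attenuated virus has failed to establish the salivary gland phase. Organ titres and IE1 staining alongside the parental virus would distinguish poor spread from a silent reporter. Describing the normal course requires a reporter virus that retains these genes and matches wild-type growth in mice.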